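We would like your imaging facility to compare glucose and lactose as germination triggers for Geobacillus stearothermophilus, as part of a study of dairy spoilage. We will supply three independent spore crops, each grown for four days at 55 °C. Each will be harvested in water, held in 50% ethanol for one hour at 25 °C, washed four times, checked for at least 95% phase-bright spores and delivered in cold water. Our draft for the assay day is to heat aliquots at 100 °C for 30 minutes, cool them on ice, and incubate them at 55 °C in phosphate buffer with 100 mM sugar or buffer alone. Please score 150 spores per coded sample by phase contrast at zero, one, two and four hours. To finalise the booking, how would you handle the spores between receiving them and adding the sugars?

Four washes should leave too little ethanol to affect the assay, and cold water is a suitable holding medium for spores of a thermophile. The initial brightness check and time-zero counts will reveal premature germination, while buffer alone will show any that occurs without sugar. Three crops and 150 spores per coded sample are adequate for large differences, with counting error of at most about eight percentage points at 95% confidence.

The step with less support is the half hour at 100 °C. Heat activation is conventional, and this species is very heat resistant, so wholesale killing would be surprising. But does that exposure improve germination in these particular crops? The effect of heating depends on strain, sporulation conditions and previous treatment, and these spores will already have spent an hour in ethanol, which can itself alter activation. Washing removes the solvent without necessarily reversing its effects. Subsequent boiling might help, do nothing or depress the response.

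Phase contrast would give no warning of the last outcome, because a spore with impaired germination machinery can remain bright. If every aliquot were heated and neither sugar worked, the study could wrongly dismiss both as triggers. If heating affected the two responses unequally, the apparent preference for glucose or lactose would partly reflect the preparation. Buffer controls and replicate crops would share the same treatment and could not expose this.

Omitting heat altogether carries the opposite risk, since spores that need activation would also remain bright. The information supplied cannot predict which way these crops will behave. Testing both conditions raises the scoring from 36 to 72 samples, a real cost, but one that makes a weak or negative result much easier to interpret.

The reviewer would book the work with the spores held in water at 4 °C and each crop split on the assay day. One half would be heated and cooled as drafted while the other stayed on ice, and both would then receive glucose, lactose or buffer, with the sugars compared within each half.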